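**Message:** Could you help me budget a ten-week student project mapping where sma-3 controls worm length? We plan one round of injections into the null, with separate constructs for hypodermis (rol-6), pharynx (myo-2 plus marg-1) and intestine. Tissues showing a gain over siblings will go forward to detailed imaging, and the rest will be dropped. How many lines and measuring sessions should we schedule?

**Reply:** Each tissue gets a single chance, through regulatory DNA borrowed from other genes. If that DNA supplies the protein in an unsuitable pattern, every replicate shares the defect, and larger numbers only make a misleading answer more precise.

Your exposed arm is the hypodermis. Collagen promoters such as rol-6 and dpy-7 work there, yet can yield no Smad rescue, conceivably because their output dips during each molting cycle. Your student could discard a contributing tissue at the first cut.

Spend the opening fortnight cloning elt-3::sma-3 as your main hypodermal construct, plus a native-promoter control. Retain rol-6 to check the difference yourselves, as other groups' results go both ways. In the same injection round, add a mix of rol-6 and both pharyngeal constructs, which costs no cloning.

Aim for at least three lines per group, with two sessions each at 20°C: 96 hours after egg laying, and about 120 hours, when all are laying. Schedule the decision to drop tissues only after comparing the mixed lines with pharynx alone.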